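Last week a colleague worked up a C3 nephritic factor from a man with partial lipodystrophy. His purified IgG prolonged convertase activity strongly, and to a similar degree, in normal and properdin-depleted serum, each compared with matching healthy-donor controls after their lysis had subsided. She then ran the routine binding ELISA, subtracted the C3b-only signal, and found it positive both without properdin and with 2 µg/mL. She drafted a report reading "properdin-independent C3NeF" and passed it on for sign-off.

Her reading is correct. Continued ELISA positivity becomes a trap when it is the only basis for claiming independence, because antibodies that stabilize only without properdin can still bind at 2 µg/mL. Once purified, such an antibody would stabilize well in depleted serum and weakly, if at all, in normal serum.

This man's IgG was strongly and similarly active in both. Its strength in normal serum excludes the inhibited type, and its strength in depleted serum excludes the dependent type. The functional evidence that defines independence is already in the file, and the ELISA agrees with it. Even a somewhat lower absorbance with properdin would not alter the conclusion, since independent antibodies also lose some binding.

The review can therefore follow the ordinary routine. Check that the sample identifiers match across assays, that the controls met their acceptance limits, and that the values were transcribed correctly. List the two stabilization results as the basis for the subtype, give the binding values alongside them, and sign off the report as properdin-independent.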